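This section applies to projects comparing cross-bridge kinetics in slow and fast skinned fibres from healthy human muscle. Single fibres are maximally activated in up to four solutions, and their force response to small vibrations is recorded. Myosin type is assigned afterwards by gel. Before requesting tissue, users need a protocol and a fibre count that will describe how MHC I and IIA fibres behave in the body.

1. Plan for 37°C with only about 5% exclusions in either type. The reported heat fragility of fast fibres appears protocol-dependent, and extrapolating from it can inflate predicted losses tenfold.
2. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions, because attachment probably governs much of the damage.
3. Activate maximally once at 15°C, relax, reset sarcomere length to 2.65 µm, and warm over 1–2 minutes. Keep every precaution, since their separate contributions are unknown.
4. Supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol to maintain fuel and limit oxidation.
5. Oscillate by 0.05% of fibre length and finish within about three minutes. Survival may be worse with larger movements or longer contractions, and in MHC IIX fibres.
6. Reject poor fits and tension losses above 10%, so that damaged fibres do not distort the rates.
7. For n usable fibres per type, test n/(0.95 × the scarcer type's share), because abundance dominates the workload. Substitute 0.88 for a cautious plan.
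8. Log exclusions by type, and preparation breakages separately, because the supporting evidence is limited. If exclusions clearly pass 12%, review handling before cooling.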